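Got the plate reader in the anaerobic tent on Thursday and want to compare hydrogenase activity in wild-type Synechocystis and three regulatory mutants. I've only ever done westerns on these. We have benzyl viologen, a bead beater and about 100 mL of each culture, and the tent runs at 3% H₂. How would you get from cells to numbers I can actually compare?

I'd measure H₂-driven benzyl viologen reduction in crude extracts, normalised to protein.

1. Put plates, desalting columns and degassed buffer (50 mM potassium phosphate, pH 7.5) in the tent by Wednesday.
2. Pellet 50 mL per strain at matched OD₇₃₀. Resuspend inside in 1 mL and leave dark for two hours to activate.
3. Beat in O-ring tubes with 0.1 mm beads, 5 × 30 seconds, cooling between. Spin sealed, and keep dark, since thylakoids can make oxygen.
4. Untreated extracts can fade within 30 minutes even anaerobically, so ideally desalt all four and add fresh reduced glutathione to 2.5 mM.
5. Run 5, 10 and 20 µL in 200 µL with 2 mM dye, in triplicate, with boiled, dye-free and glutathione-only controls. Follow A₆₀₀ unsealed. If it lags, add dithionite until faintly blue.
6. Check that the steepest blank-corrected linear slopes scale with volume, then divide by Bradford protein, measured after desalting.

Report percentages of wild type, and repeat with three independent cultures before trusting differences.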